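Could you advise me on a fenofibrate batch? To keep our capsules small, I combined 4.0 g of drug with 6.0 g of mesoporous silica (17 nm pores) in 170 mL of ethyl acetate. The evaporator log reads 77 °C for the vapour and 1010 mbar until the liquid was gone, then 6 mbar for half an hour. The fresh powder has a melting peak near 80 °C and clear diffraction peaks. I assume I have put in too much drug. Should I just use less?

Peaks like these arise when some fenofibrate crystallizes outside the pores. That can happen because there is more drug than the silica can keep amorphous. It can also happen at a reasonable loading when the solvent is removed cool under vacuum, probably because the solution saturates before adsorption is complete. In that second case, raising the evaporation temperature comes first.

Your log rules out cool evaporation, since the ethyl acetate boiled at atmospheric pressure and the vacuum came afterwards. Your reading is therefore right. At 40%, some crystallinity is to be expected in this kind of silica, and you should use less drug.

Keep the process unchanged and prepare 30% and 25% batches, using 3.0 g of drug with 7.0 g of silica and 2.5 g with 7.5 g. Skip 35%, which is liable to recrystallize on storage. Check residual solvent, follow non-sink dissolution for two hours, and repeat calorimetry and diffraction before and after storage. Take the higher loading if it stays stable and releases quickly enough.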